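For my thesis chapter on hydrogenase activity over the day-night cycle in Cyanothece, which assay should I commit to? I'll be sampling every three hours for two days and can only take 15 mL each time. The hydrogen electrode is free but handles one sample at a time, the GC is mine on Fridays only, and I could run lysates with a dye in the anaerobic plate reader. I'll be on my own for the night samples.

Commit to the hydrogen electrode, using fresh whole cells. One sample at a time is little handicap at three-hour intervals, and you avoid storage and lysis losses that could vary over the cycle. I'd make hydrogen uptake the main measurement, because hydrogen production in nitrogen-fixing Cyanothece comes mostly from nitrogenase.

Assuming the 15 mL has to cover three replicate cultures, take 5 mL from each:

- Put 2 mL in the darkened chamber at growth temperature, add hydrogen-saturated medium to about 40 µM, and record for five to ten minutes. Start at the same oxygen concentration each time, since uptake is coupled to respiration.
- Use 1 mL for optical density and protein. Normalize to protein, as glycogen changes light scattering through the day.
- Pellet the remaining 2 mL, flash-freeze it and store it at minus 80 °C.

Allow about an hour for each of the 17 time points. Calibrate and measure cell-free drift at least twice daily, and collect night samples under dim green light. Rehearse with one midday and one midnight sample, concentrating the cells if the slope is barely above drift. Nitrogenase can mask some uptake by producing hydrogen, so report your rates as net uptake.

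The plate reader is better for enzyme capacity, and is your fallback if the electrode fails. Run the frozen pellets together with methylene blue or benzyl viologen, including hydrogen-free controls, after checking that activity survives freezing. The bidirectional Hox enzyme can lose activity even in anoxic lysates, so if benzyl viologen traces flatten early, try desalting anaerobically and adding 2.5 mM fresh reduced glutathione. The benefit is uncertain in Cyanothece, so compare with untreated lysate and a glutathione-only blank.

If your question is specifically about Hox, use the electrode to measure evolution with 5 mM methyl viologen and 10 mM dithionite, checking for reagent interference first. Save the GC for a Friday cross-check.

If you have two incubators, entrain replicate cultures twelve hours apart for a week. You can then cover the whole cycle in daytime shifts, with an overlapping point to confirm that the sets agree. Otherwise, prelabel everything and arrange a lone-working check-in.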